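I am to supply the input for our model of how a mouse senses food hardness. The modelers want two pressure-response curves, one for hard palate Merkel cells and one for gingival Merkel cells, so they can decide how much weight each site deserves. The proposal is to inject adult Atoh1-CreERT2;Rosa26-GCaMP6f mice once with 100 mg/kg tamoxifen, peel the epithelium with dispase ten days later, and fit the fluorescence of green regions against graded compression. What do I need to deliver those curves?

The driver is what catches my eye. In these two tissues, on this tamoxifen schedule, Atoh1-CreERT2 labels mostly other cells. I should expect only about a tenth of the green area to contain the Merkel marker keratin 8 (K8), and about two thirds of Merkel cells to go unlabeled. Irregular labeled patches often respond to compression, and non-Merkel epithelial cells respond even when Merkel cells are absent. I could fit two beautiful curves and hand the modelers the properties of the wrong cells.

Could I just draw smaller outlines, or use less tamoxifen? Neither is a proven rescue, so I will work in this order.

First, I will switch to VGLUT3-Cre;Rosa26-GCaMP6f. This matters most. In palate, nearly all its labeled cells are K8-positive, and it reaches about nine in ten Merkel cells. It also labels their afferents, so I will keep fibers out of my measurements.

Second, I will stain whole mounts of both regions from our own cross for GFP and K8. I will divide the number of double-positive cells by the number of GFP-positive cells, using area wherever boundaries are unclear. Palatal cells, clustered gingival cells and scattered gingival cells get separate scores, with about 90% as the pass mark. This driver is not inducible, so it needs no uninjected littermate.

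Third, I will outline single cell bodies about 9–12 µm wide and drop any whose signal never recovers.

Fourth, I will keep only clustered cells in gingiva. Roughly three quarters of the scattered ones lack K8, and scattered cells respond at similar thresholds, so their traces would give me no warning. Including them would spoil the comparison between sites.

The modelers will get curves described as coming from peeled epithelium, built only from cells confirmed by K8 or belonging to a population that passes. I will request the VGLUT3-Cre breeders today.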